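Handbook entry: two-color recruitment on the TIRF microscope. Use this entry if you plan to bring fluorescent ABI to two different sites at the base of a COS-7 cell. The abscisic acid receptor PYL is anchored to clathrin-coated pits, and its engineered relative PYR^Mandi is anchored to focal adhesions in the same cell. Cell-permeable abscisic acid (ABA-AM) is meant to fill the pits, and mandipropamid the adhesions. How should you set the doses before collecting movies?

1. Begin with 200 nM ABA-AM, because micromolar doses can weakly activate PYR^Mandi and fill both sites. This is a starting point, not a guaranteed limit.
2. Express each receptor separately with ABI, so recruitment has one possible source.
3. Give each vehicle, ABA-AM or mandipropamid at your working dose and exposure, to test both directions.
4. If the wrong ligand recruits ABI, first try less, checking that enough intended recruitment survives.
5. Confirm with both receptors present, since movies use both. Adopt doses whose leak you can tolerate.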